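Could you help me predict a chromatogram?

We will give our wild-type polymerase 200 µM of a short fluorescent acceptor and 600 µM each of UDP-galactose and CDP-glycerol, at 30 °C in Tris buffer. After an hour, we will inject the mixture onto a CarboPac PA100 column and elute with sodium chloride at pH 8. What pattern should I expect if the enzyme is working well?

Reply:

You are reading growth from a position that depends on more than one property. If those properties offset each other, a changed molecule turns up where a familiar one belongs. A six-subunit protein can leave a sizing column where four subunits are expected, because shape and dissociation influence elution along with mass.

Your donors allow an average of three repeats per acceptor at most. On this column, each galactose brings a short chain out sooner and each glycerol-phosphate holds it back, so even five repeats may scarcely shift it. Expect much of the product near the acceptor's position, making a good enzyme look poor.

To see these extensions, mix the quenched reaction 1:1 with 2 M sucrose and run a 25% polyacrylamide gel beside unreacted acceptor and known short products. Photograph the fluorescence before Alcian blue and silver staining, which may miss the shortest chains. Look for an acceptor-dependent ladder, and save the column for single transfers or longer polymers.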